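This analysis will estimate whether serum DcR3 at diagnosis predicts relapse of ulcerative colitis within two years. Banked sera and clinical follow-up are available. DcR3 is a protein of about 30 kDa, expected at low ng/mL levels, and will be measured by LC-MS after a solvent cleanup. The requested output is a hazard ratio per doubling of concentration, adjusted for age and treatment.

The hazard ratio is meaningful only if DcR3 survives cleanup. We will mix serum, pure water and acetonitrile at 1:1:3 by volume, sonicate, centrifuge and retain the supernatant. This gives 60% acetonitrile, whereas 50% leaves more albumin. Buffer is excluded because salt drives small proteins into the pellet at lower percentages. Urea is excluded because acetonitrile already partly unfolds proteins and urea may keep albumin dissolved. Since recovery is uncertain for any given target, we will compare intact DcR3 spiked before and after precipitation, then measure the cohort and fit the Cox model.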